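Nanovials are meant to reveal how much antibody a single cell secretes. Each tiny open particle holds one cell and captures its output. During loading, however, stray antibody crosses the shared liquid and sticks to other particles, so silent cells appear productive unless a soluble blocker intercepts it.

Plant biologists map gene activity with mCherry directed to the endoplasmic reticulum. Some of the protein stays free and enters neighbouring root cells, which glow without making it. Its distribution gives it away, because it fills the nucleus and cytoplasm. In both methods, the place where a product collects is mistaken for its source.

Now consider a worked case.

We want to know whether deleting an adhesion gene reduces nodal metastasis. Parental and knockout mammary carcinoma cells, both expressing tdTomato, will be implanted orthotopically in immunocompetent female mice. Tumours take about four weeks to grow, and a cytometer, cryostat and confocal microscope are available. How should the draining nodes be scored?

The tumour is the producer, lymph is the shared liquid, and anything in the node that retains protein can become falsely positive. Experience identifies the collector: follicular dendritic cells accumulate tdTomato regardless of metastasis. They lack CD45, so excluding leukocytes leaves them in, and a real benefit of the deletion could be obscured.

We have no loading step at which to add a blocker, so we must read the pattern, as in roots. Collect nodes at matched primary tumour sizes and cryosection at least three separated levels. Stain CD21/35 for the networks and IgD for follicles, with CD169 on adjacent sections for macrophages. Exclude reticular signal following those networks and puncta within macrophages. Working blind, count only intact, nucleated cells with reporter-filled cytoplasm.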